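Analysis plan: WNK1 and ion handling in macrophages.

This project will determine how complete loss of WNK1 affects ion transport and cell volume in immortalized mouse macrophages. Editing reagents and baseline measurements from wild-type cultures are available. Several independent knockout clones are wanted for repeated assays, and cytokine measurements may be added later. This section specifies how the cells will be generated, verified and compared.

The choice of parent matters most. WNK1 responds to falling chloride by activating cotransporters that restore chloride and potassium. Its absence favors NLRP3 activation, so nulls in a wild-type line probably die by pyroptosis during cloning. Surviving heterozygotes cannot replace them, because one allele still restrains NLRP3.

1. We will classify each assay by whether it requires the inflammasome. Transport and volume measurements generally do not, whereas IL-1β release does.
2. For assays that do not, we will start from a line deficient in NLRP3, ASC or caspase-1. If we make that line ourselves, we will first verify that LPS plus nigericin no longer releases IL-1β.
3. We will introduce lentiviral Cas9-GFP with Wnk1 exon 1 guides, sort fluorescent cells and isolate single clones.
4. We will screen 30–40 clones, assuming a null frequency p near 0.2. The probability of at least one null among n clones is 1 − (1 − p)^n. We will revise p after the first screen.
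5. A null call will require both disrupted alleles by sequencing and absent protein by immunoblot, with a gradient gel and overnight cold transfer.
6. Nulls will be compared with control clones of the same parentage. LDH release will be monitored so that swelling from cell death is not scored as defective regulation.
7. For assays requiring the inflammasome, we will immortalize macrophages from homozygous floxed Wnk1 mice carrying CreERT2 and expand them before deletion. Cells will receive 4-hydroxytamoxifen for 48 hours, at a dose titrated by immunoblot, and be assayed promptly beside treated controls, without cloning.

Support for selection against nulls is thin. Their death has not been observed directly, and editing efficiency may vary between lines. We will therefore measure editing in the sorted pool and record every clone's genotype, to help distinguish poor cutting from later loss.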